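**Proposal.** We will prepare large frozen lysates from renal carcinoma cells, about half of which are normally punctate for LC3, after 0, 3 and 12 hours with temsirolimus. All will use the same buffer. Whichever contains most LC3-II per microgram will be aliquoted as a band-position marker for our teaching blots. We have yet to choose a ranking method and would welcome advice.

**Review.** Ranking samples by an intermediate's abundance is risky when abundance stands in for throughput, because quick removal hides busy production. The closed form of the bacterial DNA clamp ParB, for instance, is barely detectable despite plentiful loading, probably because it soon reopens. In high-flux cells like yours, mTOR inhibition can similarly deplete LC3-II by accelerating clearance, making active drug look inert.

That may well happen here, but you only want the tube containing most LC3-II. A lysate depleted by clearance really is a poorer marker, so the ranking stays correct.

An ordinary immunoblot will do. Load equal protein from each lysate on one gel, measure LC3-II at an unsaturated exposure, and aliquot the strongest, even if that is the zero-hour sample.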